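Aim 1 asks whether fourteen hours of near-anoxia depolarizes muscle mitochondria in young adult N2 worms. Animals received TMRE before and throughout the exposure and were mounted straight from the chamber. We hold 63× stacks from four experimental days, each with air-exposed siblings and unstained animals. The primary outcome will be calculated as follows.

Hypoxia creates TMRE-stained protein aggregates even in N2, so whole-cell averages could conceal depolarization. We will therefore detect compact bright puncta, using settings tuned against blinded annotations and then locked for both arms. Detections will be enlarged by one optical resolution width and cut from a permissive mitochondrial mask. The outcome will be each animal's median remaining intensity in background-subtracted slices, relative to that day's siblings. Puncta per field and excluded area will be secondary outcomes. Because this correction needs validation, we will also present the uncorrected comparison.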